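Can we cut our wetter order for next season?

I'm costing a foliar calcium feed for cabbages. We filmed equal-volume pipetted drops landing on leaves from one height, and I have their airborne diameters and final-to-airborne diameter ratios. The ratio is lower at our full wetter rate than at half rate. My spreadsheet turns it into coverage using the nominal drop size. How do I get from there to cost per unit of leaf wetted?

Rebuild the coverage column first. Stronger wetter mixes can pick up bubbles during pipetting, which swell the airborne diameter and depress the ratio even when more leaf is wetted. Using nominal size keeps that error. Multiply each ratio by its own drop's filmed diameter to get D, calculate A = πD²/4, and divide cost per drop by mean A. Take any reference diameter from liquid volume, as (6V/π)^(1/3). Evidence for the bubbles is limited, so check your footage, and confirm coverage with your actual sprayer before changing the order.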